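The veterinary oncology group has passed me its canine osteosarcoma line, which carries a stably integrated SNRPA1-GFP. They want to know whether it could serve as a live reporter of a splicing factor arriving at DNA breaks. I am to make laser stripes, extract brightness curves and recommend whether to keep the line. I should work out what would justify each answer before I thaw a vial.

Keeping it is easy to justify if untreated nuclei give clear stripes. Rejecting it takes more work. In human U2OS, this same fusion hardly responds when stably expressed, yet appears at tracks after transcription or splicing is shut down. I don't know that dog cells do likewise, but I could be throwing away a usable line for want of an hour's incubation.

I'll therefore plate enough for vehicle, DRB at 50 μM and spliceostatin A at 100 nM, with sixty minutes of treatment before firing. I also want GFP-only cells and the same laser dose everywhere. For each nucleus I'll capture a baseline, image straight after damage, remove background and divide the track's relative change by that of the nucleus. It has to climb above one by more than undamaged areas wander.

If only treated cells respond, I'll recommend keeping the line as a reporter of inhibitor-dependent recruitment. If none do, I'll confirm γH2AX tracks and try transient expression at two to four times the line's level. A stripe there means recommending transfection instead. With confirmed damage and still no stripe, I'll advise them to choose another reporter.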